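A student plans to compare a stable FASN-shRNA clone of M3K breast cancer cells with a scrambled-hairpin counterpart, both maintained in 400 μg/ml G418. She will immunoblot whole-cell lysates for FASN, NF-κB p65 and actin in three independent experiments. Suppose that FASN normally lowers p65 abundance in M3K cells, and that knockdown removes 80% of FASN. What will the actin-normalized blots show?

If FASN normally lowers p65 abundance, removing 80% of the enzyme should relieve much of that restraint and let p65 settle at a higher level. Stable knockdown allows ample time for this, and whole-cell lysates capture both nuclear and cytoplasmic p65, so movement between compartments will not hide the change.

Could the history of the clone override this? A selected clone can have its own quirks or adapt over many passages, and three experiments on it would share them. To change the prediction, however, such an effect would have to act on p65 in the opposite direction, strongly enough to cancel a fivefold reduction in one of its regulators. Nothing here suggests that. The scrambled cells also share hairpin expression and G418 selection, and the knockdown is still in force. Clonal variation would be worth testing if she were proving causation from this pair alone, but with the relationship given, it bears mainly on the size of the response.

That size cannot be calculated from the knockdown, because p65 need not vary in inverse proportion to FASN. Actin should be similar in equally loaded lanes and will correct for small loading differences.

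Across the three experiments, the knockdown clone should show a FASN-to-actin ratio about 20% of the scrambled control's, together with a stronger p65 band and a higher p65-to-actin ratio.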